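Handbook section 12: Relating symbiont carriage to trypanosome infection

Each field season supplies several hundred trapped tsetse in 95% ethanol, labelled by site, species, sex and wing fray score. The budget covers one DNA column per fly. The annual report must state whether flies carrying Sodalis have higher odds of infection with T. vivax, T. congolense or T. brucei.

1. Extract the head with proboscis and archive the body. Preliminary evidence suggests that ingested trypanosome DNA clears from heads within a day but lasts up to eight in abdomens, where it mimics infection.
2. Screen that extract for all four organisms. Heads yield Sodalis, and yield T. brucei much more often than salivary gland dissections would suggest.
3. Fit a logistic regression for each trypanosome on Sodalis, sex, age and site-by-species group, because pooling populations can create associations.
4. Call the outcome an infection proxy, since heads miss midgut-only infections. Dissect some fresh flies to check it.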